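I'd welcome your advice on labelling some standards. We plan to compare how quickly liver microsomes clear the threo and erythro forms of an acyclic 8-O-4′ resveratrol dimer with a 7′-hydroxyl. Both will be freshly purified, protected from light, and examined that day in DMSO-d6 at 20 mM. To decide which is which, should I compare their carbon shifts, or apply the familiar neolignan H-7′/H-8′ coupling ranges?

With stilbenes most people would fear photoisomerisation, but you are keeping yours dark. I would look harder at the option that takes cut-offs from one group of substances and imposes them on another. Cut-offs absorb whatever was typical of the first group, and go on predicting it after the underlying property has changed. Pharmacologists meet this when a concentration that shuts down respiration in human tumour cells only partly does so in a mouse line, perhaps because the target differs slightly.

Coupling depends on conformation, and your ranges reflect neolignans measured mainly in chloroform. They put threo at 7–9 Hz and erythro at 3–4 Hz, which is much too low for your erythro compound. In DMSO-d6 it gives about 6.3 Hz, against 6.4 Hz for threo, probably because of rotation about the central bond. Picking the slightly larger value could swap your standards, and with them your clearance rates.

Go with the carbons. ROE offers no rescue, and it fails along with coupling even in the 7′-ethers. Run both standards under the same conditions, identify C-7′ and C-8′ through HSQC and HMBC, and provisionally give the threo label to the one with both signals 0.5–1 ppm higher. Keep a little of each solid for acetone-d6, where that isomer's H-8′ doublet should measure about 7.0 Hz and the other's 5.8 Hz. If the two criteria disagree, report the configurations as tentative.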